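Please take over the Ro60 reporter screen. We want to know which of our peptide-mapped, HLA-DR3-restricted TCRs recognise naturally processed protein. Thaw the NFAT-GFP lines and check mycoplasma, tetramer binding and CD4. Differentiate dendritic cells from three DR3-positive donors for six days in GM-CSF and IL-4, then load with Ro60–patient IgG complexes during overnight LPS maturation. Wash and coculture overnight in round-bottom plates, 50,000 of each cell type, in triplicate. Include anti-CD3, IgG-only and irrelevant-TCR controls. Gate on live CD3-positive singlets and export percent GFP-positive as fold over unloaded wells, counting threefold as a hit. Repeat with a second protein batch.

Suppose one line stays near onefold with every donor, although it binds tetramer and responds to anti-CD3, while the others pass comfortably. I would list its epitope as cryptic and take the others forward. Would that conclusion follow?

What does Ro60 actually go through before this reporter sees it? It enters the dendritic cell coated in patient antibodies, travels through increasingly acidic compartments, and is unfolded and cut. But is the added protein the only Ro60 taking that route? Ro60 is a ubiquitous self protein, so the dendritic cells make their own, and autophagy or uptake of dying neighbours can bring it to DR3. If this epitope is already displayed, the line could be near its maximum in unloaded wells. It would give onefold with every donor, and you would discard a receptor that recognises naturally processed protein. The other lines may simply need more antigen.

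The cryptic label therefore does not follow yet. I would advance the passing lines, keep this one, and read its raw GFP percentages from the existing files. Then I would run one overnight plate in triplicate, comparing 50,000 reporters alone with reporters on 50,000 unloaded dendritic cells, given HLA-DR-blocking antibody or isotype at 10 µg/mL.

A high, blockable baseline suggests endogenous presentation and means the receptor stays in, although it does not prove that the peptide comes from Ro60. A signal without dendritic cells suggests tonic reporter activity. Only low values in both loaded and unloaded wells leave poor processing as a candidate, alongside an insensitive reporter.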